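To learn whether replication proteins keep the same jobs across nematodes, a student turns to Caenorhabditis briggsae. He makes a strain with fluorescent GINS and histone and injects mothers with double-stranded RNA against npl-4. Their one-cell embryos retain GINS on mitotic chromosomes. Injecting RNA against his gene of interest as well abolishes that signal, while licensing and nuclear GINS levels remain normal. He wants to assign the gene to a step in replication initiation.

**1. Has he shown that the gene is needed to assemble the CMG helicase?**

No. Mitosis reports only what remains long after initiation. In C. elegans, removing the activator SLD-2 permits GINS recruitment yet leaves little at mitosis, so faulty activation is also possible here.

**2. Which observation would separate the possibilities?**

He should omit the npl-4 RNA and film the maternal chromosomes from the end of meiosis II, timing decondensation and measuring their GINS against the nucleoplasm. Both faults should extend condensation, since both prevent unwinding. Condensed chromosomes lacking GINS indicate failed assembly. Condensed chromosomes holding GINS suggest failed activation, which he should support by finding CDC-45 on them.

**3. What must he establish before trusting this in another species?**

Replication must begin on condensed chromosomes, as it does in C. elegans. He can test this with a brief EdU pulse just after meiosis. He should also check that, relative to untreated embryos, cdc-45 depletion delays decondensation without bound GINS, whereas mcm-10 loss delays it with GINS bound. Those controls then set his thresholds.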